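A pathologist might naturally assume that a prostate gland stripped of its muscle coat has become invasive. In mice with MYC-driven tumours, however, the coat often goes while the lesion is still confined, so its loss overcounts cancers that have entered surrounding tissue.

A parasitologist might likewise expect drug-treated Leishmania that remain fluorescent and intact to multiply again. After certain regimens, most such cultures do not, since retaining protein is no proof of being able to divide. Each observer takes a preliminary condition for the outcome.

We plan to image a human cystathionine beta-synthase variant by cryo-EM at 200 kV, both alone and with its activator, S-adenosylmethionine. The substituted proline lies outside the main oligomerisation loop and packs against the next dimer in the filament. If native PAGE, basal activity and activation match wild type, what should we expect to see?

Any forecast from these assays rests on preliminaries, which can be met even when the outcome never follows. Oligomers in a gel, like the lost coat, mark only a stage along the way. Catalysis, like fluorescence, survives without the harder accomplishment, because dimers need not polymerise to work. Forecasting wild-type filaments therefore risks a workflow that overlooks most particles.

Despite normal biochemistry, be prepared for dimers, occasional tetramers and perhaps some short filaments with activator. This expectation comes from scant observations of this enzyme, and other interface variants can still polymerise. The better warnings are the proline's contact with its neighbour and any fall in melting temperature, which should be measured against wild type. Screen each condition separately, checking solubility first. Begin with dimer-sized blob picks in a box 1.5–2 times the longest axis, without helical symmetry.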